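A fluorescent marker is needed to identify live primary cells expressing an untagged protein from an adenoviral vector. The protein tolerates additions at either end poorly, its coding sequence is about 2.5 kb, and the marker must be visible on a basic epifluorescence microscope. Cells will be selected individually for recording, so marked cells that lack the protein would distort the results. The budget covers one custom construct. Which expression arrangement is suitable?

Use a single transcript with a CMV promoter, the untagged coding sequence, an EMCV IRES, EGFP and one polyA signal. The protein keeps its native ends, and because the downstream marker is usually translated less efficiently, green cells are very likely to contain it. At about 4.7 kb, the cassette fits a standard E1/E3-deleted Ad5 vector.

The main drawback is dimmer fluorescence. Specify the wild-type IRES with its native start position, retain the first gene's stop codon, and consider mNeonGreen, which is brighter through the same filters. Use EF1α if CMV is weak in these cells.

The alternatives suit different needs:

- A 2A peptide gives a brighter marker but leaves about 20 residues on the upstream protein or a proline on the downstream one. It is suitable only if that proline is known to be harmless.
- Separate promoters are better when brightness matters most, but allow marker expression without the protein. Choose unrelated ones, such as CMV and EF1α, with different polyA signals, and check the purified viral DNA by digest. Tandem CMV promoters, even a human and a simian one, can recombine during virus growth and delete the gene between them.
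- Coinfection with a stock GFP virus suits population measurements, where mismatched cells matter less.

Before virus production, transfect the shuttle plasmid to check protein function and visibility on the recording microscope. Then try MOIs of 10, 30 and 100 in the primary cells and examine them at 48 hours in phenol red-free solution. Confirm coexpression once by immunostaining, and use that to set a minimum brightness for recording.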